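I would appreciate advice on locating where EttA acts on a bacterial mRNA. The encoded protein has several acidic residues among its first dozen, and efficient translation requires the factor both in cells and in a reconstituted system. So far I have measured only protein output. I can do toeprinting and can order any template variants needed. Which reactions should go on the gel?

The usual design seeks a band that disappears when EttA is added, but it assumes that troubled ribosomes remain on the message. Acidic nascent peptides can destabilise them, so there may be no band to begin with.

Build your gel around six reactions instead. Test the native template and a version with the acidic residues replaced by asparagine or glutamine, each with buffer, active EttA and EttA-EQ2. In this mutant, both catalytic Walker B glutamates are replaced by glutamines. Unable to hydrolyse ATP, it stays bound and can capture otherwise invisible ribosomes. Repress its expression until induction, because it arrests growth.

Begin with 5 µM protein. EQ2 also traps some ribosomes at initiation, so titrate down if that is your only band. Add ladders, ribosome-free lanes and thiostrepton initiation markers.

Look for an internal EQ2 band that is lost from the neutralised EQ2 lane, then count back 15–16 nucleotides to the P site. A weaker band with active EttA is compatible with rescue. Evidence for this design is limited and qualitative, so confirm the site with reporter mutations. Demonstrating drop-off requires a separate assay, such as detecting released peptidyl-tRNA.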